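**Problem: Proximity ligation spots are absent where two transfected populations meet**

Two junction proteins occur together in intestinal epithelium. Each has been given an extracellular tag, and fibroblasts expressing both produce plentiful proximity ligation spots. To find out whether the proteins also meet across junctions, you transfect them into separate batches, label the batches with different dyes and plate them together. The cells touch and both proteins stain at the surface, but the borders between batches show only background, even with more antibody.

Blank borders arise either because the proteins do not meet across cells detectably, or because separating them removed part of the complex. One protein, the bait, may need its partner alongside it before it can engage a copy opposite. Epithelial cells offer that arrangement, whereas your fibroblasts may not. More antibody or stronger fixation cannot replace an absent protein.

**Fix:** Check the fibroblasts for native partner. Then co-transfect the bait cells with an untagged partner, keeping the tagged version exclusively in the neighbours. Probe for the bait's tag and the neighbours' tag. An antibody recognising both partner versions would also report pairs within one membrane.

Plate the original combination in parallel at similar expression, and compare border spots relative to bait staining. Include one control without bait and another with empty-vector neighbours.

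**Interpretation:** Spots that appear only with added partner support an association between cells that depends on it, but do not prove direct binding. If both combinations stay blank, report association as undetected. Evidence for this behaviour is sparse and comes from precipitation, so rely on your own comparison.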